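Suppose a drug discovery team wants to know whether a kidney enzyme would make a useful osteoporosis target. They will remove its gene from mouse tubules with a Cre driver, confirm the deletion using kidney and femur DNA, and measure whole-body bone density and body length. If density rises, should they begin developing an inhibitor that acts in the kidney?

Examine the spine first: run its own excision PCR, inspect tails and radiograph spines across genotypes. A negative femur cannot clear the vertebrae. With floxed Fgfr1, γGT-Cre gives a spinal excision signal, on slim evidence, despite negative long bone, and the knockouts often have tail and vertebral malformations of unknown cause. Whether other crosses do this isn't established, so the team must check theirs. If the spine is positive or malformed, they should treat density and length as potentially confounded, and hold off crediting the kidney or starting the inhibitor programme.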